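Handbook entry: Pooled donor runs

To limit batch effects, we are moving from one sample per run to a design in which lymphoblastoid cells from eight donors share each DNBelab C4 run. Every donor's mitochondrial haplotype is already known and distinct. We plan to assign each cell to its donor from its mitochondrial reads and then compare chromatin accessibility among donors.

1. Treat the washed pool with 1 mL of ice-cold absolute methanol for 10 minutes on ice before permeabilizing. Donor assignment needs mitochondrial reads, and on C4 their share is roughly fourfold higher than with 10x-style formaldehyde fixation. Promoter signal also benefits.

2. If a formaldehyde-fixed pool gives sparse coverage, switch fixative before buying more reads. Crosslinks may prevent amplification within droplets, which sequencing cannot repair.

3. Measure the mitochondrial fraction in one small pool first, because the advantage has had little testing across cell types.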